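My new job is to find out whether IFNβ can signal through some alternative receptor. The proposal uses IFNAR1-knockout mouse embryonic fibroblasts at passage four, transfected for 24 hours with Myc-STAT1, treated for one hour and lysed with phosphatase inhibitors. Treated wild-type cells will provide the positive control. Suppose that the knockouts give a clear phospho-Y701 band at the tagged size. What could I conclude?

I would be inferring an upstream event from the state of a protein that the cells have been forced to overproduce. Such proteins can escape their usual regulation, so finding one activated after a stimulus doesn't establish that the stimulus did it.

Myc-STAT1 might have been phosphorylated before I added anything. I could then spend months hunting a second receptor that doesn't exist. The band alone would tell me only that some kinase can act on STAT1.

In these fibroblasts, transient overexpression can be sufficient for Y701 phosphorylation with neither added interferon nor IFNAR1. The evidence is narrow and the kinase unidentified. In human Huh-7 replicon cells, by contrast, phosphorylation of tagged STAT1 can depend on working interferon signaling, and the difference is unexplained.

So I need untreated and treated lanes for both genotypes, with untransfected cells, empty vector and several plasmid doses. For each pair I'll calculate the fold change in phospho-Y701 over total STAT1. A knockout value near one, with a band that grows with plasmid dose, would point to overexpression. I'll pursue another receptor only if IFNβ reproducibly raises endogenous phospho-STAT1 in untransfected knockouts.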